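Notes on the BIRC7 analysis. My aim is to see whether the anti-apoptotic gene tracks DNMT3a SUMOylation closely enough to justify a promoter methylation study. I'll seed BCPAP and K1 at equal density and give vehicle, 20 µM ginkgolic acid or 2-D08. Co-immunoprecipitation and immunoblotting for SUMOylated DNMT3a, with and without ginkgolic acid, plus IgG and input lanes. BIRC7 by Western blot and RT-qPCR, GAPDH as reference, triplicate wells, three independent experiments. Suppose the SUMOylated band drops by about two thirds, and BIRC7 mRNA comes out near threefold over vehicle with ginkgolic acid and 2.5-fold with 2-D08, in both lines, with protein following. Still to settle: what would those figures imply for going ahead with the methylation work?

Let's start with whether the drugs could raise BIRC7 without involving SUMO. Ginkgolic acid inhibits the SUMO E1 at roughly low micromolar concentrations, and at 20 µM this lipid-like molecule can also disturb membranes and lipid metabolism. Serum albumin will soak up some of it, but losing two thirds of the modified band tells us enough gets in. Alone, it would leave us unsure. However, 2-D08 is an unrelated flavone that blocks SUMO transfer from Ubc9. For side effects to explain our result, both compounds would need to push the same gene the same way, by similar amounts, in both lines. Shared stress could do that, but with healthy cultures their common pathway is the likelier explanation.

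Next we put the sizes side by side. Threefold and 2.5-fold are about 1.6 and 1.3 PCR cycles, against typical scatter of roughly 0.3. GAPDH would have to fall by 60 to 67 percent to create that effect, which we would see in its raw Ct values at equal RNA input. The protein rising too makes a reference artefact less likely still.

Then we compare the clocks. SUMO conjugates turn over in minutes to hours, whereas passive methylation loss needs divisions, roughly a day or more each, and can at most halve methylation per round. Induction within hours would therefore favour another SUMO-regulated repressor, or DNMT3a acting without a methylation change. Both drugs affect many SUMO substrates, so that remains open, but resolving it is the purpose of the next study.

So those figures justify going ahead. They show BIRC7 rising as DNMT3a SUMOylation falls, without yet proving that one causes the other. We would run bisulfite sequencing of the promoter alongside expression at about 24, 48 and 72 hours, add DNMT3a ChIP, and confirm that 2-D08 also lowers the modified band. If methylation falls, a SUMO-site mutant of DNMT3a can test the causal link.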